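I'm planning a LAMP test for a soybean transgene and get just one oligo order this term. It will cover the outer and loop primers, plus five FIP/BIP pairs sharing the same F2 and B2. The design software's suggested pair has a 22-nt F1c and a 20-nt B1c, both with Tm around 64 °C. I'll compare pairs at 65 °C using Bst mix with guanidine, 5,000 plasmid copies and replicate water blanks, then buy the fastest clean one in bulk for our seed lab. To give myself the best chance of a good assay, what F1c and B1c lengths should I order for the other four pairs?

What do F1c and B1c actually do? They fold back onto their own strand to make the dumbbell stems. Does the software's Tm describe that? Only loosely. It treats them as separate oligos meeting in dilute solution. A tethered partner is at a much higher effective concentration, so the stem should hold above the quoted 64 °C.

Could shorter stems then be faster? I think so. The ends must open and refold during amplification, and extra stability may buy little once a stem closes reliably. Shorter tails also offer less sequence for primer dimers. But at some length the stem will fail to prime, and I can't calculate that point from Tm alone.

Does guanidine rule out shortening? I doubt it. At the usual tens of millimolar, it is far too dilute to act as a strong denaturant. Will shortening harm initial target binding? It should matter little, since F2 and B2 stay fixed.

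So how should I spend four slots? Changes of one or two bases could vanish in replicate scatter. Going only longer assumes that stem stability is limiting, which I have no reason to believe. Even one longer pair would add sequence for dimers, and the default already covers the possibility that a firm stem is needed. If I stayed near that default, all five pairs might be similarly slow or dirty. The seed lab would then get a mediocre assay, or a usable site would be written off for the term. All four slots should go shorter.

How much shorter? Here I have to lean on experimental results from just a few primer sets, since I can't calculate the limit. At 65 °C, stems of about 12 to 17 nt often give faster positives or cleaner blanks, while about 10 nt is too short. The way to get there is to trim F1c and B1c together from their 5′ ends. Trimming only one seems to leave more background, though the evidence for that is thin.

I would order F1c/B1c lengths of about 17/17, 16/15, 14/14 and 12/12 nt, aiming for stem Tms near 57, 52, 47 and 40 °C. Allow extra bases where the sequence is AT-rich, and check each complete primer for dimers. The lowest pair earns its place because some primer sets only become clean that far down.

Run all five for 90 minutes and judge each by its worst blank. Take the fastest of the cleanest, and confirm it with about 20 negatives and a dilution series in seed extract before buying in bulk.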